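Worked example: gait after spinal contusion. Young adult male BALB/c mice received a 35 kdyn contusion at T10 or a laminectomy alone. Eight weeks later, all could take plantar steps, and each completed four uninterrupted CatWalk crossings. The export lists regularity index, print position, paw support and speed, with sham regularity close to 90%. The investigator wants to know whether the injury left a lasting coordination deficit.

These are BALB/c mice whose shams step regularly, so the index has room to fall. Masking arises when uninjured animals already score poorly, as in A/J mice, whose regularity can sit near 50% and whose deficit is better sought in girdle and four-paw support. That concern does not apply here, so proceed as usual. Average each mouse's crossings, then compare regularity index and print position with the concurrent shams using two-sided tests, checking for an effect of speed. Lower regularity in injured mice can be read as impaired coordination.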